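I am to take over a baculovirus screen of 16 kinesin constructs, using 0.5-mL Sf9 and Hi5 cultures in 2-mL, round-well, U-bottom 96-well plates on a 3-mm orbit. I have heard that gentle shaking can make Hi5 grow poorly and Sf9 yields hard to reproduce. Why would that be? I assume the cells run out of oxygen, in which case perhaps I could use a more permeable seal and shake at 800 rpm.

The risk is real, but I am too sure of my explanation. Below 1,200 rpm in this format, Hi5 and infected Sf9 can drop out of suspension. That is a likely cause of both problems, although limited oxygen and mixing may play a part. It fits with the swelling that follows infection, since an extra quarter in diameter at equal density speeds sinking by about 1.6-fold. A better seal would not lift any cells off the bottom.

I don't need to resolve the mechanism to choose a speed, because 1,200 rpm supports growth and expression in both lines.

To justify 800, I would have to run both speeds for 48-72 hours with shared master mixes of Hi5 and infected Sf9. Healthy Sf9 alone would not answer the question. I would look for upper-liquid counts that rise between stopping and resuspending, and compare growth, viability and yield in case suspended cells still lacked oxygen.

Nothing in this project requires 800 rpm. I will fit an ordinary breathable seal and run at 1,200 from seeding through harvest.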